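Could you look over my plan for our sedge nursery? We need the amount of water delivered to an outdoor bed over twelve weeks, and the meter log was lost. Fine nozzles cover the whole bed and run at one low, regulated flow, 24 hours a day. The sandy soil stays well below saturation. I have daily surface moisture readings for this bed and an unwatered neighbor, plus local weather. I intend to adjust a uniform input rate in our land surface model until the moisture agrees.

Go ahead with the uniform rate. What I looked for was a timer, because concentrated doses can leave modeled soil systematically wetter than the same water spread around the clock. With 0.01 cm³/cm³ capable of moving the answer by a fifth or more, treating morning doses as continuous can add roughly 50% without spoiling correlation. Your nozzles never stop, so your assumed schedule is already the real one.

1. Compare the model with the unwatered bed to detect any offset.
2. Divide the record into four 21-day windows, and draw about 100 plausible constant rates for each. Include the measured rain in every run.
3. Score each run as exp(−Σ(observed − simulated)²/(2σ²)), with σ the standard deviation of measurement error, and scale the scores to sum to one.
4. Average the water inputs using those scores, subtract rain, and resample the soil states before continuing.
5. Simulate noisy readings from a known steady supply and check the recovered total. Other groups have had uneven results, so verify the accuracy for your sand.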